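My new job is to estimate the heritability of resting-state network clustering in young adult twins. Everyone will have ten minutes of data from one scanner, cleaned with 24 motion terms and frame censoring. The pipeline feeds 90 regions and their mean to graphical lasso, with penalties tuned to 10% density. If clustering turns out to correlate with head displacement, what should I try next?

Unequal numbers of edges would be the obvious suspect, but everyone's graph is tuned to the same density.

What bothers me is that our control for a shared signal sits inside a fit designed to discard connections. Conditioning on a variable sounds like subtracting it, but that equivalence belongs to unpenalised estimation. With a penalty, the variable's links may be shrunk until it accounts for very little. Nobody has established that this is the reason, so I'll hold it loosely.

Our shared signal is the regional mean, and I should assume that its node buys no protection. If identical twins resemble each other in restlessness more than fraternal twins do, I could report inherited movement as inherited network structure.

Switching to a voxelwise average won't help, because either kind of global node leaves motion relationships as they were. Taking the signal out before fitting does reduce them, though the evidence is still narrow. Graphical lasso alone is vulnerable at roughly 5–25% density and shows few motion effects only in denser graphs.

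So I'll fit x = a + b·g + e for each regional series x, with g the global signal, and estimate the graphs from e. I'll retain an unregressed set because regression can distort differences between people. Then I'll plot each set's correlation with mean displacement over 2–50% density and compare the curves with a paired bootstrap, resampling whole twin pairs.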